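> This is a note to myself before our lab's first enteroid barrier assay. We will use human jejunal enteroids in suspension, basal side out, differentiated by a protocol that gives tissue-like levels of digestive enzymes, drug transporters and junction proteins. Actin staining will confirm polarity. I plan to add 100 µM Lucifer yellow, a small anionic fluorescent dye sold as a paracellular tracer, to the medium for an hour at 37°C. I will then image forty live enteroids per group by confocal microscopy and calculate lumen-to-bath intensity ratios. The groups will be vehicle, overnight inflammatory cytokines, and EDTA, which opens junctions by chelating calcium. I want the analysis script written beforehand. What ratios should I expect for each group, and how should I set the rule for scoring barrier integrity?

The natural expectation is a dark lumen with vehicle, a brighter one with cytokines and equilibration with EDTA, so let's see whether the rates support it. A lumen of 50 micrometers radius has a surface-to-volume ratio of 600 per centimeter. With a tight epithelial permeability of around one nanometer per second, it reaches about 0.2 of the bath in an hour. Increase permeability twentyfold and it is essentially at one. Passive leak cannot take it higher.

But your cells have tissue-like drug transporters, and this dye is an organic anion. From background knowledge, jejunal cells carry apical anion exporters such as MRP2 and BCRP, and Lucifer yellow is moved by probenecid-sensitive transport in some cells. With the basal side out, those pumps face a tiny closed compartment.

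Could pumping compete? That lumen holds half a nanoliter, so matching the bath takes 50 femtomoles. Shared among perhaps 500 cells over an hour, that is under twenty thousand molecules per cell per second, feasible for a hundred thousand pumps. Basolateral uptake is the real unknown, but if it suffices, tight enteroids will concentrate the dye and opening their junctions will make them dimmer. Results differ between labs on whether enteroids actually concentrate it this way.

Reversed polarity would change this argument, but your actin stain covers it. Optical attenuation could lower the ratios, though it should hardly reverse the groups at similar depths. Transport is the concern that survives, and EDTA would read near one either way.

So I expect EDTA near one with fair confidence. For vehicle, I lean toward accumulation, around one to several times the bath, though 0.1 to 0.3 remains possible if uptake is poor. Cytokine-induced leak should move the ratio toward one from either side.

Have the script report continuous, uncapped ratios, without coding bright as leaky. Before fixing a rule, run vehicle enteroids with and without an anion transport inhibitor such as probenecid. If lumens are dark in both, score increases over vehicle as leak. If they exceed the bath or dim with inhibition, score integrity with 4 kDa fluorescent dextran instead.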